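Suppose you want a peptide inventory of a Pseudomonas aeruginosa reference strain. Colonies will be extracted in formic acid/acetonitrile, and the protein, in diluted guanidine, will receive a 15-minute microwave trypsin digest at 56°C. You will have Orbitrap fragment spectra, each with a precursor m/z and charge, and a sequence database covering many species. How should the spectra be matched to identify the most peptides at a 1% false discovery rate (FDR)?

Begin with how a peptide forms. Complete digestion divides a protein into pieces at every trypsin site. When k consecutive sites escape cutting, k + 1 pieces stay joined, giving a longer peptide with k missed cleavages. In this preparation, many peptides have k between three and five. The rapid handling might be responsible, but the cause is not established.

A search with limit L scores only sequences for which k ≤ L. With the usual L = 2, a peptide with k = 4 cannot be identified, however good its spectrum. Every reported peptide necessarily has k ≤ 2, so the report cannot reveal what was excluded.

Raising L admits those sequences, along with more wrong candidates. Here the recovery far outweighs that penalty. Expect two to three times as many peptides at five as at two, at equal FDR. Stopping at three still sacrifices about a third. These proportions are known for MiCId searches and need checking with other software.

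The procedure follows from this reasoning.

1. Set L = 5. Because joined pieces are large, make sure the length, charge and mass settings admit them. A 6,000 Da ceiling works.
2. Plot neutral mass, M = z × (m/z − 1.0073), for every fragmented precursor, identified or not. A much greater share above 3,000 Da than in a conventional digest suggests incomplete cleavage without proving it. A mean charge near 3+ does not exclude it.
3. Count peptides from representative runs at L = 2, 3, 4 and 5, with the FDR and all other settings constant. Five is not a known optimum, so continue if counts keep rising.
4. If the gain is large, cleavage is incomplete. Try 60 minutes at 50°C alongside your present digest, since longer digestion has no established benefit yet.

Build the inventory at the higher limit if counts rise substantially, and at two if they hold level or drop.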